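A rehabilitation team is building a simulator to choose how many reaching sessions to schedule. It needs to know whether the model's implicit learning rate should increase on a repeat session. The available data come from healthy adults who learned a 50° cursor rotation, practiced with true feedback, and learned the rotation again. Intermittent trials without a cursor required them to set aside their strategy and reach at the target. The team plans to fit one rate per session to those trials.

The fitted rates inherit any bias in those trials, so begin with what a reach contains. During training, hand angle is H = I + A, where I is implicit adaptation and A is deliberate aim. If a fraction λ of aiming survives the instruction to stop, a probe gives P ≈ I + λA. Subtracting sessions yields

ΔP ≈ ΔI + λΔA.

Strategy recall makes ΔA largest early, exactly where learning rates are determined. If ΔA were 20° and λ were 0.15, a 3° gain would appear without any implicit improvement. Identical schedules cannot cancel it, and the simulator could prescribe too little practice.

Since λ is inferred rather than directly measured, remove the switching. Collect reported aim before every reach in both sessions and fit I = H − A. Alternatively, make A approximately zero with a fixed-path cursor that participants knowingly ignore. Check either measure against about ten closing no-feedback cycles aimed at the target.

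Finally, ΔI itself includes effects of washout. Leftover adaptation mimics savings, so wash out fully. Washout feedback suppresses subsequent learning, so compare with first-time learners given matched true-feedback practice before assigning a lower rate to repetition itself.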